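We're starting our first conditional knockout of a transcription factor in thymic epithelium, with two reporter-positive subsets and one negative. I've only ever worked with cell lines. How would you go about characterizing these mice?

First establish where the gene is expressed and deleted, then examine the epithelium and the T cells it produces. Sort all three subsets from controls and knockouts for qPCR across the floxed exon. Phenotype the reporter-negative subset too, because it may express low levels, descend from positive cells or depend on them. Foxn1-Cre, the usual driver, hits essentially all thymic epithelium.

Start with about six mice per genotype at four to six weeks, using sex-matched Cre-negative littermates and some Cre-only controls. Each mouse is one replicate.

Weigh each thymus and freeze one lobe for keratin 5, keratin 8 and Aire staining. Digest the other with Liberase and DNase at 37°C, gate on live CD45-negative, EpCAM-positive cells, and separate them with Ly51, UEA-1, MHC II and CD80. Define subsets independently of the reporter, which deletion may change, and report absolute numbers as well as percentages.

Stain thymocytes released before digestion, plus spleen, for CD4, CD8, TCR beta, CD25, CD44 and Foxp3. If the thymus is tiny, look at embryos next. If the medulla or regulatory T cells are affected, age a cohort and check for autoimmunity.

Practice the digestion on spare mice first. Epithelial cells are rare and fragile, and most sit in the fragments you'll be tempted to discard.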